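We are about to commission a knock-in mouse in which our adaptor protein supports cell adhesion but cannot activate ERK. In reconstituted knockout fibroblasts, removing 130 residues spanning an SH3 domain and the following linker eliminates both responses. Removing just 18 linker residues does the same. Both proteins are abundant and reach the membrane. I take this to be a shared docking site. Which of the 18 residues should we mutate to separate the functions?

Find out whether those residues form a docking site before choosing an allele. Shortening a linker can leave its neighbors unable to work together, despite normal abundance and localization. If only length matters, your point mutant mouse may have no defect.

1. Replace the 18 residues with several scrambled or unrelated stretches, each exactly 18 long.
2. Measure ERK activation and adhesion separately, with replicates. For each, divide the mutant's signal above empty vector by the wild type's signal above empty vector from the same run.
3. Interpret each response independently. One that survives replacement probably needs spacing, and one that fails probably needs the sequence. The same linker can serve both roles.
4. Make adjoining deletions of about 15 residues through the original interval and both flanks, and test fragments lacking the interval. The signaling element could be an intact neighbor that both deletions disabled.

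If replacements preserve adhesion but eliminate ERK activation, narrow down the responsible residues by substitution. If they preserve both, look elsewhere in your map. Verify the final allele in fibroblasts before ordering mice.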